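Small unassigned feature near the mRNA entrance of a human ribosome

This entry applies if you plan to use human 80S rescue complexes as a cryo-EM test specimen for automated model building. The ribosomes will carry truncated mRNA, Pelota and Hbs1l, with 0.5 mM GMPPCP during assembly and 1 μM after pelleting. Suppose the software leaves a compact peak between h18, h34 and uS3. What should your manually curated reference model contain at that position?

Go back through the preparation and list every reagent at its highest concentration. GMPPCP belongs on that list at 0.5 mM, whereas the final buffer would lead you to expect it only in Hbs1l. Rabbit ribosomes with these factors can show GMPPCP-like density at this site after the same dilution. This is known only anecdotally, and it remains unestablished for human ribosomes, so check your own map as follows.

1. Build Pelota's β3′-β4′ loop, which enters the channel and may explain some of the density.
2. Look for existing vacant-channel maps made with and without GMPPCP, and compare them at matched resolution. Require the same bound factors, or a vanished peak could simply mean a vanished protein.
3. Fit GMPPCP to the compact peak. A co-purified nucleotide could fit as well, which is why step 2 matters.
4. Turn to homology if the density has a protein fold or connects to a modeled chain. Proximity to the yeast Hbs1 N-terminal site is insufficient. In the rabbit complexes that contact is absent, and the Hbs1l extension is invisible although the other domains are well resolved.
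5. Consider omitting or replacing GMPPCP last, and only if your conclusions hinge on the peak. It costs another dataset, the factors must remain bound, and omission could lose trapped Hbs1l.

Why would such density appear after so much dilution? The cause is unknown. One guess is that GMPPCP enters the empty channel during assembly and stays through pelleting. It might instead bind from the final buffer, or the density might be a co-purified nucleotide, RNA fragment or short peptide. Density that tracks the reagent supports a ligand from your preparation, whenever it entered.

If the fit is poor or the peak persists without GMPPCP, try other candidates or leave the position empty. If it fits, mark it as a probable reconstitution artifact, with the assembly concentration and no mechanistic interpretation. Keep that assignment if the peak fades in comparable maps lacking the reagent.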